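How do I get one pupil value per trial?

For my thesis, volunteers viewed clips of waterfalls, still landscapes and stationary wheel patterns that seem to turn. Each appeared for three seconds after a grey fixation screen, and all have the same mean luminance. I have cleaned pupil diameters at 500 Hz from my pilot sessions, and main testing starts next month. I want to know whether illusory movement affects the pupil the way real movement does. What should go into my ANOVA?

Best answer: Use the mean over all three seconds, and measure the early slope as well.

You may be advised to discard the first second or two as light reflex. With luminance-matched stimuli, however, categories can separate about 350-500 ms after onset. Pupils may keep widening to clips and landscapes while briefly constricting to illusions, with recovery starting around one second. A late window catches only that recovery, so your wheels could appear to cause simple dilation, just like the waterfalls.

1. Subtract each trial's prestimulus baseline and average from onset to offset, using the same window in every condition. The brief shared response only slightly dilutes differences.
2. If you prefer to exclude that shared part, find where your pilot traces stop overlapping. Expect roughly 350 ms.
3. Fit diameter = a + b × time over about 400-650 ms, and compare b between categories within participants. A negative slope exposes constriction even when dip and recovery average to zero.
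4. Prespecify additional means for 0-2 s and 2-3 s, since long averages dilute transients. Plot the full traces and say whether dropping the first second changes your conclusion. If a trace plateaus, check absolute diameter, because pupils near 8 mm can barely widen.
5. Give each wheel a partner with similar luminance, colour and shapes that does not seem to turn. Ideally, match contrast and spatial frequency too.
6. After recording, have everyone rate the motion in every image. Compare people who did and did not see the same wheel turn, and confirm that their gaze was similarly steady.

The evidence for these timings is thin and comes from brief stimuli darker than the preceding screen, so check your pilot traces. Brighter onsets may cause a constriction that dominates for longer, and early overlap does not prove the reflex has ended. The dip may partly reflect perception, but call it stimulus-specific unless steps 5 and 6 support that reading.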